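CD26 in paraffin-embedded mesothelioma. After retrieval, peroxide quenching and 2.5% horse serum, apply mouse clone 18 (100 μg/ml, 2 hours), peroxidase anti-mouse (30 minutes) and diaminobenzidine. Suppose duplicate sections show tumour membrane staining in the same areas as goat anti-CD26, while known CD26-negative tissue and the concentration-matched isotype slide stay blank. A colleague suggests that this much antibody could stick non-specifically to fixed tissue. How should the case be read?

Let's suppose we call this tumour positive and turn out to be wrong. What could have slipped past the controls? At 100 μg/ml, general IgG sticking is a fair suspect, but the isotype slide carries the same concentration through the same detection steps and stays blank. Sticking strong enough to explain our signal should have appeared there, as should residual peroxidase or binding by the secondary.

Working further back, we reach something the isotype cannot test, which is clone 18's own binding site. At high concentration it might recognise another fixed protein. That protein would have to be absent from the negative tissue, sit on tumour membranes and occupy the same areas stained by an independent goat anti-CD26. We would need either a coincidental matching distribution or a shared error by two different antibodies. Both are much less likely than the two recognising CD26, a membrane protein commonly expressed in mesothelioma.

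We should read the case as CD26-positive, with membranous tumour staining, and record its extent and intensity as usual. The colleague's concern is answered by the controls and the agreement between antibodies. Titration might save reagent, but this reading does not need to wait for it.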